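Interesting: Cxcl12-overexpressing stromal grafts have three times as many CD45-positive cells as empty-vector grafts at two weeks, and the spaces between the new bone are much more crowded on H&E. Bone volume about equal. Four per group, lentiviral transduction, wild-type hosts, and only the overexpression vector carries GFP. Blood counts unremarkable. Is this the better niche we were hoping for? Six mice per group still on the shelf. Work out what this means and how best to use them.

Not yet. My best bet is an immune response to GFP, which is foreign to wild-type hosts and present only in your Cxcl12 grafts. CD45 counts infiltrating leukocytes as well as marrow, two weeks is early for established hematopoiesis, and normal blood counts don't exclude local rejection. Cxcl12 could also be recruiting mature leukocytes without supporting stem cells. A better niche remains possible.

I'd leave the remaining mice alone until you've done the first two steps.

1. Reexamine the H&E. Marrow has sinusoids, megakaryocytes, erythroid islands and maturing granulocytes. Rejection looks like lymphocytes and macrophages cuffing vessels and surrounding dying stroma.
2. Stain spare sections for CD3, CD8, F4/80, Ter119, endomucin and GFP. T cells clustered around dwindling GFP-positive cells favor rejection. Scattered mature leukocytes around healthy stroma favor recruitment, while erythroid islands beside sinusoids favor marrow.
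3. If it looks like marrow or is unclear, take all six per group at about eight weeks, since splitting time points leaves too few. Scan by microCT, fix a piece, and use the rest for flow, counting T cells, myeloid cells and LSK CD150-positive CD48-negative stem cells per graft. Include a femur as a staining reference, and check donor persistence by qPCR for a shared vector sequence.
4. If it looks like rejection, harvest sooner, while donor cells remain. Restimulate splenocytes with GFP peptides in an interferon gamma ELISpot, using the empty-vector mice as controls.

Those mice can show what the cells are, but can't separate Cxcl12 from GFP. For that, repeat with matched vectors, ideally both without GFP, in syngeneic hosts at similar copy number, and confirm Cxcl12 secretion by ELISA. If you must keep the current construct, use a GFP-only control and GFP-tolerant hosts. NSG hosts also avoid rejection, but their hematopoiesis is abnormal.

I'd call it a better niche once matched grafts hold more stem cells, ideally confirmed by competitive transplantation.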